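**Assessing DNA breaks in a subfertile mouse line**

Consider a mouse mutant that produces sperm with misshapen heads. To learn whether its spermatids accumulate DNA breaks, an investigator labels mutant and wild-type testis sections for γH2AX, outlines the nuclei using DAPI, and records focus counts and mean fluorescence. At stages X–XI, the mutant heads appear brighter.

Such readings arise from all the fluorescence falling inside a nuclear outline. This includes genuine γH2AX from chromatin remodeling at roughly steps 9–12, and possibly antibody bound to the adjoining acrosome. Altered acrosome shape could therefore imitate damage. The cross-reaction remains unverified, and observations in round spermatids vary between laboratories, so it must be checked locally. Neither primary omission nor sex-body staining tests for it.

Label sections with γH2AX antibody, DAPI and about 5 µg/mL peanut agglutinin, excluding bleed-through with single stains. Examine confocal slices spaced about 0.3 µm apart, together with orthogonal views. For stages at which γH2AX traces the acrosomal granule, cap or ridge in normal testis, use:

Scoring region = DAPI mask − dilated acrosome mask.

The dilation follows measured blur, which is greater axially. All other stages retain the entire DAPI mask.

Compare mean background-subtracted intensities between step-matched cells. Tabulate each animal unmasked, masked and with a wider margin, reporting excluded volume and unscorable cells by genotype. A persisting difference needs support from another γH2AX antibody and a direct break assay.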